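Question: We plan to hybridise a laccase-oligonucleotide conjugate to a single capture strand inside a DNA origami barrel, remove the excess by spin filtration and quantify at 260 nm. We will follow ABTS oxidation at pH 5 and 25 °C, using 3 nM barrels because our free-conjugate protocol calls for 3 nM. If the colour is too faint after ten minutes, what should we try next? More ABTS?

Best answer: Your dose counts containers, but comes from a recipe for loose catalyst. That transfer assumes that each container holds one catalyst working at its usual speed. Some may be empty, and new surroundings may change the speed. Here absorbance counts every barrel, so faint colour could lead you to discard perfectly good laccase.

For your enzyme this is only a suspicion, drawn from horseradish peroxidase (HRP), on which labs' results are mixed. Per mole of origami, open HRP tubes of unknown occupancy can be about fivefold slower than free conjugate with o-phenylenediamine at pH 5, and fall further behind with tetramethylbenzidine. Yet well-loaded closed cages can give 9–10 times the free turnover with ABTS at pH 7.5. What accounts for the difference is untested.

I wouldn't begin with more substrate, since the tubes' Michaelis constants shift moderately at most. Do provide several capture strands, because having one instead of four can cost HRP tubes about two thirds of their rate.

Then measure what a mole of your barrels does. Test from 0.1 to 40 times the free concentration in your own ABTS buffer, beside free conjugate mixed with barrels that cannot capture it. Also take captureless barrels through loading and filtration to reveal leftover enzyme. From blank-corrected initial slopes, divide the rate per mole of barrels by the rate per mole of conjugate. Your working concentration is 3 nM divided by that ratio.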